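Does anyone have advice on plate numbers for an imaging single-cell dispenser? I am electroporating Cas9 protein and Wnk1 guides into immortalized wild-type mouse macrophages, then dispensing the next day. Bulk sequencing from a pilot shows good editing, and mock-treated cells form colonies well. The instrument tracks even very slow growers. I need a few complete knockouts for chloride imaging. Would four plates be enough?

**Accepted answer:** The cells you load matter more than the plate count. Use macrophages that lack caspase-1, ASC or NLRP3. However Cas9 is delivered, removing WNK1 favors ion loss and inflammasome activation, so complete knockouts probably die during outgrowth. Early dispensing and colony tracking cannot prevent that. With a deficient parent, seed enough wells for 30–40 colonies and plan on perhaps one in five being null. This yield is tentative, especially with electroporation, so check your first colonies by sequencing and blotting. Keep matched control clones for imaging.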